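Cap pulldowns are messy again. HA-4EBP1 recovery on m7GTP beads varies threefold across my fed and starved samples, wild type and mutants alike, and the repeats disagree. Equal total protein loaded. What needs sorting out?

My best bet is uneven bead recovery or eIF4E capture, which equal total protein doesn't control. Blot eIF4E in your existing eluates and quantify HA relative to it. If that tightens the repeats, dispense about 20 µl of well-mixed beads with a cut tip, wash identically and elute in equal volumes.

Next check input HA, since transfection varies. If it tracks recovery, split one transfection between fed and starved dishes, and use less DNA or stable lines to avoid saturating eIF4E.

If both are even, suspect treatment timing or dephosphorylation during harvest. Give fed cells fresh medium two hours beforehand, lyse cold with fresh phosphatase inhibitors, and check input phospho-4EBP1. Wild-type binding should rise with starvation, while a nonphosphorylatable mutant should stay high.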